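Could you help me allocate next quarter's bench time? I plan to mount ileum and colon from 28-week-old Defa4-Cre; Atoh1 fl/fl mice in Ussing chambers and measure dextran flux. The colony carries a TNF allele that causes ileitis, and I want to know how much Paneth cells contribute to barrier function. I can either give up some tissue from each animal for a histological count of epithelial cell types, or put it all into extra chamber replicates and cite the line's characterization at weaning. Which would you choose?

Choose the histology. This cross removes Paneth cells, but as the mice age the loss extends to all secretory cells in the small intestine, while secretory specification in the colon stays intact. Goblet, enteroendocrine and tuft cells are vulnerable because they also require Atoh1. From roughly five months you should plan for broad loss, so a description of weanlings cannot tell you what is in your chambers. Extra replicates would only give you a more precise number to attribute to the wrong cells.

Here is how I would run it.

1. Use Cre-negative littermates with the same TNF genotype as controls. Ileitis itself depletes Paneth cells, so healthy mice are the wrong baseline.
2. At 28 weeks, fix the ileum and colon next to each piece that you mount, in both groups. Sampling at the age of the flux measurement matters most.
3. Stain with Alcian blue/PAS and for lysozyme, and count goblet and Paneth cells separately in each region.
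4. Compare the groups. Goblet cell loss confined to the mutant small intestine means that the phenotype has broadened. Equal loss in controls points instead to inflammation, age or failed staining.
5. If Paneth cells are gone and goblet cells are normal, confirm normal enteroendocrine and tuft cell numbers as well, for example with chromogranin A and DCLK1.
6. Corroborate any Paneth-specific conclusion with a second ablation method, such as Defa4-Cre-activated diphtheria toxin A. It shares your driver, so give it the same histological check.

Then let the counts determine your wording. If the other lineages are intact, attribute the ileal flux difference to Paneth cell loss. If they are depleted, as I expect, report it as the effect of small intestinal secretory cell loss, and present the colon as the region where secretory specification is preserved.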